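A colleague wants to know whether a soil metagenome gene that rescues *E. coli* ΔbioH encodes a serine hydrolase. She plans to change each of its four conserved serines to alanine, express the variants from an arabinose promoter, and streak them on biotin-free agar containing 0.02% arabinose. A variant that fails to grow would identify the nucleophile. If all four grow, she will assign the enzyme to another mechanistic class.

My review asks for a second set of plates, without arabinose. The esterase BioV still rescues ΔbioH after losing its catalytic serine, provided it is induced, because the mutant retains weak activity that shows at high protein levels. My own view is that so little suffices because the cell needs very little biotin. Should her enzyme behave similarly, she would reject a real serine hydrolase.

She should streak the wild type, empty vector and all four variants on biotin-free M9 containing 0.2% glycerol, 0.05% vitamin-free Casamino acids and 0.1 U/mL avidin, both with and without arabinose. A biotin-supplemented plate checks viability.

As long as the wild type grows uninduced, the uninduced plate decides. A variant that grows there has lost a dispensable serine. One that needs arabinose remains a candidate for having lost the nucleophile, and should be purified and compared with the wild type over a range of enzyme dilutions.

I recommend making the four mutants and holding the class assignment until she has read both sets of plates.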